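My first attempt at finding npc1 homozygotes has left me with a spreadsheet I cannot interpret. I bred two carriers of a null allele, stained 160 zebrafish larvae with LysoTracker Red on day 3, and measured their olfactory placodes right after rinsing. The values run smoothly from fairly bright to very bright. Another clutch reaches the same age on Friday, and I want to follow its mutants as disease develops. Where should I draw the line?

A smooth spread like yours arises because every genotype accumulates LysoTracker in its acidic compartments, with mutants only slightly ahead at the end of staining. No line through those values will divide the fish cleanly. Once the dye is removed, however, siblings fade while homozygotes remain fluorescent for hours, probably because their lysosomal compartment is larger.

On Friday, label the clutch and some known wild types with 1 µM dye for an hour in darkness, and rinse three times. **Then put the dishes, filled with dye-free egg water, in a dark 28.5°C incubator for two hours.** Examine the wild types first, under 0.16 mg/ml tricaine. If their signal lingers, give all the fish new water and more time. Once it has faded, keep the incross larvae with strongly glowing placodes and rinse them for rearing.

These should make up around a quarter of the clutch. Treat the remainder as a mixture of carriers, wild types and possibly missed mutants. How many mutants get missed is not established, so genotype a sample from both groups.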